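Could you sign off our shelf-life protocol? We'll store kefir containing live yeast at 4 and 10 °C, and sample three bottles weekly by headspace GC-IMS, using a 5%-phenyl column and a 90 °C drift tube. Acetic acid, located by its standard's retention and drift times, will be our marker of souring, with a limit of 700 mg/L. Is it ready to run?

Your decision rests on a signal being specific because it appears where the pure compound does. In a mixture, other substances can appear there too, and if the detector responds more readily to them, the trend you follow is theirs.

In kefir, the candidates are ethyl acetate, which can match two of the acid's peaks, and diacetyl, which can match a third. Acetic acid may give nothing even at your limit. Ester accumulating in storage could then shorten the shelf life you assign, while real acid accumulation passes unnoticed.

This overlap occurs on some instruments and not on others, so add a validation day first. Inject separate standards of all three compounds, plus ethanol, whose long tail can interfere. Include a low-yeast cultured milk independently assayed at or above both your limit and your kefir's acid level, spiking it at matched pH if necessary. If diacetyl coincides with the acid, try a drift tube near 120 °C or a polar column, then confirm separation, including that of ethyl acetate, in an ethanol-rich kefir. If the control fails to give the acid peaks, judge your 700 mg/L limit by the independent assay.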